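A clean sequence trace from a lizard's blood looks like proof of a single infection. It can be nothing of the sort. Common PCR primers designed for the parasite Hepatozoon prefer relatives such as Schellackia when both are present, and the favoured product swamps the other. An assay's preferences can make a resident organism disappear from the record.

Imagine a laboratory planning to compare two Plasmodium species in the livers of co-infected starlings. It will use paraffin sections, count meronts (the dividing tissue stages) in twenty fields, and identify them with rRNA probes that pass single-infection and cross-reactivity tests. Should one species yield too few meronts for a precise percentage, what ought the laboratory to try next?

Here too, rarity is being judged through sequence recognition, and if recognition is uneven, a larger sample just repeats the distortion. The sparse species could be the laboratory's Hepatozoon, plentiful but overlooked, with its companion's share inflated accordingly. Staining involves no race between PCR products, however, and the probes are already specific. What is lacking is an independent total.

Species probes can pass both tests and still miss meronts in mixed infections, perhaps because folded rRNA hides their targets. Before counting more fields, recut every specimen and stain three consecutive sections, using a genus-wide probe on the middle one. Compare the combined species densities with the genus density in matching regions. Agreement would support real scarcity. Report any shortfall as unassigned, and consider probes against another rRNA region.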